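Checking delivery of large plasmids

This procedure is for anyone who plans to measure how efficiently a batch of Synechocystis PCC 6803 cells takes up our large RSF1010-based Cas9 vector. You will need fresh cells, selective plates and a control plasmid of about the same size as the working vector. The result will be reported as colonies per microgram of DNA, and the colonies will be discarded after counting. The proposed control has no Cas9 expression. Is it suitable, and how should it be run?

Yes, it is suitable. Turning Cas9 down causes trouble when cells must be edited later. In this organism, Cas9 weakened by a degradation tag makes easy edits but rarely edits any of three simultaneous targets, likely because too little is present after induction. That is why editing work starts with untagged Cas9 behind Ptrc, its full leader and riboswitch B. Here the colonies are only counted and thrown away. No edit is wanted, so removing Cas9 expression is correct.

1. Confirm that the control has the same replicon and antibiotic marker as the working vector and is close to it in size. Differences in these can change colony numbers on their own.

2. Leave Cas9 unexpressed. Cutting can kill cells that have taken up the plasmid, which would make delivery look worse than it is.

3. Measure the DNA concentration and record the mass added, because the result is calculated per microgram.

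4. Divide one batch of cells between the control plasmid and a sample with no DNA. The second sample reveals any background growth on the antibiotic.

5. Transform and recover both by the usual procedure, so that the figure reflects the handling that working vectors receive.

6. Spread known fractions on selective plates without theophylline. There is nothing to induce, and plating several dilutions helps you get a countable plate.

7. Count once the colonies are distinct, and check that the plate without DNA is clear. Growth there would mean that colonies cannot all be credited to the plasmid.

8. Divide the count by the micrograms of DNA used and by the fraction of the recovered cells plated. This gives transformants per microgram.

9. Skip induction and screening for edits, since the chromosome is not meant to change. Record the efficiency as the delivery benchmark for that batch, and use the control as proposed.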